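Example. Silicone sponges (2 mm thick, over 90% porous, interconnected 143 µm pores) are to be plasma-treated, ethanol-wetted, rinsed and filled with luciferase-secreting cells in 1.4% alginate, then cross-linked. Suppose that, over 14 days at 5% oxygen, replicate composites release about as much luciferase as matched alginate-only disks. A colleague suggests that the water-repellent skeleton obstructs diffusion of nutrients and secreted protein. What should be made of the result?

Luciferase output begins with cells receiving oxygen and nutrients. Silicone occupies less than a tenth of the composite and is highly permeable to oxygen, so it should not worsen oxygen supply at 5%. Glucose must travel through the alginate, which remains continuous through the interconnected pores. Trapped air could interrupt that route, but plasma treatment and ethanol wetting address this, and later recovery of surface hydrophobicity would not expel gel already in place.

Once secreted, luciferase follows the same aqueous route outwards. The protein is nanometres across, while the pores are over ten thousand times wider, so water repellency at the walls has almost no reach into the gel. Detouring around this much solid should lower effective diffusivity by roughly 5 to 15%. Escape from a 2 mm gel takes roughly hours to a day or two, so that small delay would barely affect release over 14 days. The alginate mesh is the main resistance, and both constructs share it.

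Some protein could be left adsorbed on the silicone, but that surface has limited capacity and is also coated by other proteins from the cells and medium. A large loss would show as reduced output unless extra production happened to offset it, and nothing suggests that coincidence. Decay in the medium affects both groups alike.

The result should be taken at face value: the skeleton imposes no practically important penalty on luciferase production and release under these conditions. The colleague's obstruction exists in principle but is too small to matter here.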